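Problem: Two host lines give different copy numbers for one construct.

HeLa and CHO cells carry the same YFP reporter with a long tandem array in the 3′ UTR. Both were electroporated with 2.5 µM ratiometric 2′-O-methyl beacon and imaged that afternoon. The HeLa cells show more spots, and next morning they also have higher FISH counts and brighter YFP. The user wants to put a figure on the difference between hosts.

Possible cause: The probe may have created part of the gap. Micromolar loading can boost target mRNA and protein in one line and leave another untouched, so an equal dose does not guarantee a fair comparison. Slower RNA decay is suspected but unproven. FISH cannot settle the matter, as it counts the same altered population.

Check: Electroporate each host with no probe and with doses spanning 0.05-5 µM. Measure the transcript by quantitative RT-PCR and YFP by flow cytometry, at the imaging time and at 24 hours. Divide each value by that host's no-probe value. A ratio that climbs above one with dose indicates inflation.

Remedy: Fix companion samples at 5 hours for coding-region FISH, and determine the share of FISH spots with a beacon partner in 3D. For each host, select the lowest dose at which this share has leveled off and both expression ratios remain near one. The range 0.4-0.8 µM is a starting guess based on limited evidence. Repeat the comparison at those doses, imaging 0.5-5 hours after delivery.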